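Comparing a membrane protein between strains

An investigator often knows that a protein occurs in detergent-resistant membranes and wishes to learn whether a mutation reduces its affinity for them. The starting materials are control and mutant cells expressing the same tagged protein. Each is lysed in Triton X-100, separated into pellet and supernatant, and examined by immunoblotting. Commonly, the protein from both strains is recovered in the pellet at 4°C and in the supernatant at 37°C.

This pattern establishes that the protein is detergent resistant in both strains, but says little about how strongly. The cold condition is so permissive, and the warm one so harsh, that quite different affinities yield the same bands. A comparison requires a third temperature, at which normal association persists and impaired association does not.

Locate it by extracting control cells over a range and noting where solubilization begins. A reasonable first trial is 20°C, although this value has not been widely validated. Thereafter, hold temperature and duration constant.

Suspend washed cells at 10⁷/mL in pre-equilibrated PBS containing 1% Triton X-100, and incubate for 10 minutes at each of the three temperatures. Collect the pellet (1,000 × g, 5 minutes) and restore it to the original volume. Clarify the supernatant (17,000 × g, 10 minutes) without changing its temperature. Blot equal volumes, and compare intermediate-temperature pellet/soluble ratios by Welch's t-test across at least three biological replicates.

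Protein that remains insoluble at 37°C may be aggregated or bound to cytoskeleton and cannot be assessed this way. Even a clean result is only indirect evidence about rafts in living cells.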